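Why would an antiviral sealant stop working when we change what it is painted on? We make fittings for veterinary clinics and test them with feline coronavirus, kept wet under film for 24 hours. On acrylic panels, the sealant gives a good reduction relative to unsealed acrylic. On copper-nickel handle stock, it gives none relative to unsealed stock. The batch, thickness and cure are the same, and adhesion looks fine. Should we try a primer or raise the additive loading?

Hold off on reformulating, because changing the base material also changed your control. Copper alloys are often strongly antiviral. If unsealed stock already removes nearly all the infectious virus, a working sealant has nothing left to improve on.

Start with the raw titres. If the unsealed alloy lost well over 1 log, or finished near the detection limit, your zero says little about the sealant. See whether it even met the standard's minimum control recovery.

Next, run sealed and unsealed alloy beside at least three empty sterile plastic dishes. Keep the virus dose, film, incubation and wash identical, and harvest additional unsealed pieces at the start. Your earlier acrylic data cannot substitute, because natural decay varies between runs.

Call the mean log₁₀ titres per cm² U₀ at the start, P on plastic, U on unsealed alloy and C on sealed alloy. Then U₀ − P is what time alone costs, P − U is what the alloy adds, P − C is the performance of the sealed handle, and U − C is the conventional score. Report all four, noting that P − C lies outside the standard and may include exposed metal or virus retention.

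If P and U are both near the floor, reduce the contact time. If they are similar and high, the conventional score is trustworthy and reformulation is reasonable.

If U is much lower than P, look for conditions in which the alloy is inactive. Pipette 75 µL onto 2.5 cm squares of each type and onto plastic, dry uncovered in a safety cabinet for about three hours, then recover and titrate. Attribute U − C to the sealant only if U remains close to P. Support for drying is limited to steel filter, and copper alloys may well fail this check. In that case, judge the sealant itself on an inert backing.

You may find that the sealant works and the bare handle works better still.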